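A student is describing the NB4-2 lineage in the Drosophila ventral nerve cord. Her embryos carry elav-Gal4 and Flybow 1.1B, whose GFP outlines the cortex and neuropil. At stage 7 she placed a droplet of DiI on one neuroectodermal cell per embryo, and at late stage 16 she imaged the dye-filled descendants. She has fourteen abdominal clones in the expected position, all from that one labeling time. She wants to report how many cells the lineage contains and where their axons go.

A hasty report would call these counts too low and add a cell for the first-born neuron, RP2. That would overstate the size of the lineage.

**1. When does early labeling miss cells or lineages?**

It happens when the label depends on heat-induced Flybow recombination. The switch appears to occur once a neuroblast has delaminated, often after its first division. First-born neurons then remain outside the colored clone, and late-delaminating neuroblasts are seldom marked by an early shock. Such experiments need separate cohorts shocked at stages 5–8 and stage 11, and their counts still run low.

**2. Does that apply to these clones?**

No, because they were marked with DiI in the neuroectoderm. The dye was in the founder's membrane before it delaminated, so it passed to all descendants, including the first-born. The Flybow transgene supplies only a green background. A second cohort labeled at stage 11 would restore nothing, and the ordinary reading of each clone as a whole lineage is right.

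**3. How should she finish the analysis?**

She should first confirm from her labeling notes that only one cell took up dye, and set aside damaged or faint preparations. Next she should locate each cluster against the GFP background and confirm its identity by comparing its position and axon paths with reference lineages. She should then count cell bodies through the stack, taking care to count each only once, and trace every projection. Finally, she should report the median and range of the counts, together with the stage, the segments and the number of clones showing each projection. These counts describe the cells surviving at late stage 16, and she can present them without adjustment.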